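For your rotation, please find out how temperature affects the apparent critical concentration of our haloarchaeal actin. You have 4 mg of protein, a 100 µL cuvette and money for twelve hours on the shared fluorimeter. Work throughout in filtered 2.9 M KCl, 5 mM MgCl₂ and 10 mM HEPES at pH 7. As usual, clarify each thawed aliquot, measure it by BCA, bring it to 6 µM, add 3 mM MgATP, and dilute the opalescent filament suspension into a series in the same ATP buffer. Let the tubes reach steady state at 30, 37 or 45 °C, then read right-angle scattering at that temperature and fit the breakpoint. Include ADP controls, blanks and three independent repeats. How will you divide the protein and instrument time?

Protein should be ample. Assuming about 40 kDa, 6 µM is 0.24 mg/mL, so eight 120 µL samples spanning 0.25 to 6 µM, weighted toward the low end, need roughly 0.1 mg. What gives me pause is the opalescence, because separate thin filaments should look nearly clear at that concentration. I may be diluting bundles or aggregates.

Salt or nucleotide precipitate would show in the blanks, and nonspecific salting out should also show with ADP. HEPES will drift about 0.2 pH units across this range, which I can accept for an apparent value. But ATP-dependent bundles that come apart slowly would pass both controls. Since every tube starts from assembled material, leftover bundles would push the breakpoint down, and faster disassembly at 45 °C could masquerade as a higher critical concentration. Even a steady signal could just mean that the bundles are stuck.

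I don't know that this happens, but I can test it by diluting the protein before adding ATP. Slow assembly from below should overestimate the threshold, while slow disassembly should underestimate it, so agreement would be persuasive.

I will therefore add one such series at each temperature in the first repeat, incubated alongside the usual tubes. Nine ATP series will take 0.9 mg, matching ADP series 0.9 mg, and the added series 0.3 mg. Allowing 0.7 mg for clarification and BCA leaves 1.2 mg spare. Incubating off the instrument and allowing about two minutes per reading, I will book four hours for the first repeat and three for each of the others, including blanks and temperature changes, with two in reserve. If the two routes agree, I will finish as usual. If they differ, I will incubate longer and reread, reporting any persistent gap as bounds on the critical concentration.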